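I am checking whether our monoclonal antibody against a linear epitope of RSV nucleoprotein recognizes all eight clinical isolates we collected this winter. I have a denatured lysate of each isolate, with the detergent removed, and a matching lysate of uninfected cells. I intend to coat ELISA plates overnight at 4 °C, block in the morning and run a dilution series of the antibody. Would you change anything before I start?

Go ahead with the overnight coat at 4 °C.

Refrigeration becomes a concern when an assay needs unfixed RSV clinical isolates to keep their prefusion F or infectivity. Many isolates are less stable at 4 °C than at 20 °C, and a sensitive one can lose much of its prefusion signal in a day while total F looks normal. For that kind of assay, you would coat briefly at 20 °C unless the isolate was known to tolerate cold.

Your material is already denatured, and your antibody reads a linear stretch of nucleoprotein. Neither the shape of F nor the survival of the virus contributes to your signal, so you do not need a temperature pilot.

Coat equal amounts of total protein, seal the plates and refrigerate them. In the morning, wash, block and add the antibody dilutions in replicate, including wells with secondary antibody alone. Subtract the uninfected lysate signal at each dilution. If one isolate reads weakly, check its nucleoprotein content with an independent antibody before concluding that yours recognizes it poorly.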